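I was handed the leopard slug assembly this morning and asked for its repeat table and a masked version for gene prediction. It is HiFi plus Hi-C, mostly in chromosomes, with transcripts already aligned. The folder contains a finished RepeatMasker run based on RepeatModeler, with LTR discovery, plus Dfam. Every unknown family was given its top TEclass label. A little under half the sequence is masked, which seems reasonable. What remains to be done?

These summaries come from matching a library of mainly interspersed elements and scanning for short tandem units. HiFi can assemble long satellites that neither catches, so a reasonable total proves little. I could be missing as much as a quarter or so of the assembly, or hardly anything. The evidence is too thin to guess.

I'll hardmask the interspersed hits in a copy and run Tandem Repeats Finder per scaffold with `2 7 7 80 10 50 500 -d -h -l 10`, checking on one chromosome whether period 2000 adds enough to keep. Then I'll merge the zero-based intervals with RepeatMasker's. My total is union length over assembly length, with the extra tandem bases on their own row. That same union must softmask the original.

Those forced TEclass labels could inflate a class, so I'll call them provisional and give ranges against HiTE, even if interspersed totals agree.

Lastly, I'll inspect unmasked sequence for periodicity, check that supported coding exons are largely spared, and screen long, repeat-poor unplaced scaffolds for bacteria.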